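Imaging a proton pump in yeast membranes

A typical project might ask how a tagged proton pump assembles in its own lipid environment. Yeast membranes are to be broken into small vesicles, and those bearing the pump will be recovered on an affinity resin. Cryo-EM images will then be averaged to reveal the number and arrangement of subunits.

Most workers would first freeze the resin eluate. With avian TRPM8 vesicles, however, this yields poor signal-to-noise, and adding size exclusion markedly improves contrast and distribution. Whether yeast vesicles benefit needs checking.

Spin the concentrated eluate and pass half through Superose 6, keeping the void peak. Concentrate both portions to matching volumes and immediately freeze at least two grids apiece in the same way. Judge contrast, spreading and class averages at equal defocus. Two poor samples call for work on expression, vesicle size, concentration and ice. Otherwise, retain the column unless the untreated portion consistently images well.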